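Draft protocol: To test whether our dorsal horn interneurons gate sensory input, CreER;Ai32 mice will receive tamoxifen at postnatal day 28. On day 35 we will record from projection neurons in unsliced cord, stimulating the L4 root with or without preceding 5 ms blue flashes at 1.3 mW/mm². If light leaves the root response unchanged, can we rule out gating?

Comments: The design relies on an effector whose gene has only just been switched on. Proteins can become visible well before there is enough to do their job, so a manipulation can fail unnoticed.

Here the effector is channelrhodopsin, with seven days to build up. In one dorsal horn line, that yields roughly 10 pA and no spikes to brief flashes, probably because accumulation takes weeks. You could dismiss a real gate without ever having activated it.

Time since recombination limits whether light can fire these cells, so revise as follows.

1. Induce on day 14, leaving three weeks before recording.
2. Measure photocurrent in labelled cells at −70 mV with a 500 ms step.
3. Count spikes from rest at 0.1, 2 and 10 Hz, since reliability varies even among constitutive lines.
4. Interpret an unchanged root response only at a rate the interneurons follow.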